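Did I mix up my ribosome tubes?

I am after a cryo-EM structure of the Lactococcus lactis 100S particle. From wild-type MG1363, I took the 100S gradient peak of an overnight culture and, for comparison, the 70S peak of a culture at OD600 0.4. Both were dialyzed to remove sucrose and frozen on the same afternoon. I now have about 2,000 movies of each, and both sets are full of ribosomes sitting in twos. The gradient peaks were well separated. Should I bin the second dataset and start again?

Keep it, because correctly labeled tubes can give exactly this result, and those pairs may improve your structure.

L. lactis makes the long form of hibernation promoting factor (HPF), a stable dimer with two ribosome-binding domains. With only one ribosome attached, it travels in the 70S peak. The unused domain probably picks up a vacant ribosome later. A clean peak therefore tells you how particles sedimented during the spin, and repeating the preparation may well give you pairs again.

Treat both datasets as sources of dimers. In a few dozen micrographs from each, mark dimers (D) and monomers (M) yourself and calculate 2D/(2D+M). That is the proportion of ribosomes paired on the grid, which may differ greatly from that in the cell.

Use those marks to test your picker. Whole-dimer picks tend to land off center because the middle is nearly empty, and neither 2D nor 3D classification is certain to clear out monomers. Switch to manual picking if that happens.

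Next, look for a recurring 30S–30S contact, which accidental neighbors will lack. Expect several conformations, differing by tens of degrees. Classify the dimers from both tubes in one job, tagged by origin, and merge them if both origins populate the same classes. Finish with a soft mask around one ribosome or subunit, which should give much more detail than refining the flexible pair.

This behavior has a narrow evidence base, and nobody knows at which step the pairing occurs. If you have leftover dialyzed 70S material, test it for HPF by mass spectrometry and spin it through another gradient. A 100S peak would place the dimers before freezing.

Should you still need a sample without dimers, make it from a mutant missing HPF or its C-terminal dimerization domain.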